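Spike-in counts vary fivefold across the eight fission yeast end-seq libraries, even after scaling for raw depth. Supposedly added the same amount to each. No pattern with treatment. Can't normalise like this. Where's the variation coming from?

My best bet is the spike-in addition itself, especially if it meant pipetting a microlitre or less, or making separate dilutions. In order of likelihood:

1. The delivered amount varied. Small volumes are imprecise, and dilute RNA sticks to tubes and degrades with repeated thawing. Next time I'll make one fresh dilution in a low-bind tube with carrier and add about 5 µl per sample in one sitting.

2. The yeast RNA input varied. Spike-in share is a ratio, so less sample means more spike. If I spiked cells, uneven lysis could do it. If I spiked purified RNA, DNA or phenol could have inflated the absorbance readings. The fixes are consistent bead beating, or DNase treatment followed by Qubit quantification.

3. Raw depth is the wrong denominator. Differences in adapter dimer or residual rRNA would distort it, so I should use uniquely mapped mRNA reads.

4. The counts are noisy. A few dozen molecules, heavily amplified, could swing this much. That calls for UMIs and enough spike to give roughly 1% of reads.

The quickest check uses the data I already have. I'll tabulate dimer, rRNA, mRNA and individual spike counts per library, deduplicating if there are UMIs. If the spread collapses against mRNA reads, it was the denominator. If the spikes move independently, that suggests sampling or PCR noise. If they move together, it's addition or input, and I'll compare them with extraction yields and prep order, then remeasure the leftover RNA.

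If recounting doesn't fix it, I can normalise these eight with DESeq2 size factors from endogenous gene counts. Relative end usage within a gene doesn't need spikes anyway. What I lose is the ability to detect a global shift in RNA abundance. If that matters, I'll repeat with a fixed proportion of budding yeast cells, around 5 to 10%, added to counted samples before lysis.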